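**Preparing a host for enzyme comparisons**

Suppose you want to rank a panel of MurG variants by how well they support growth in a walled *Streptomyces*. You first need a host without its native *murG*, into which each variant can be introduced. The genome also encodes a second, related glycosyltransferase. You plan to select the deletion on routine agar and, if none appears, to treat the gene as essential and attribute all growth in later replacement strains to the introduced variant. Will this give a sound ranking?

The ranking depends on what the host can do without any variant, and failed selection on one agar cannot establish that. In walled *Kitasatospora viridifaciens*, routine maltose-yeast extract medium (MYM) yields no *murG* deletions, whereas high-sucrose L-phase medium (LPMA) does, possibly because high osmolarity activates the backup gene *mglA*. Once recovered, the mutant develops and sporulates normally on MYM, with MglA substituting for MurG. If your host did likewise, even an inactive variant would appear to support growth.

LPMA is not certain to help in another species, so build the host by a direct comparison.

1. Prepare selective routine agar and selective complete LPMA. Retain the horse serum, as sucrose may be only part of what is needed.
2. Split one knockout transformation between them. Treat a deletion of a known dispensable gene identically, to check that the procedure works on both.
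3. Screen colonies by PCR. For each medium, divide the number of confirmed deletions by the number of colonies screened.
4. Continue on whichever medium gives deletions. If that is LPMA, use it for every round of purification, since the requirement could lie at any stage. Leave it only when sensitive PCR detects no intact *murG*.
5. Grow the mutant and parent on routine agar for about a week, and compare their development. Check antibiotic sensitivity too: the *K. viridifaciens* mutant looks normal but is more sensitive to penicillin and ampicillin.
6. Introduce the variants, with empty vector and wild-type *murG* as controls.

If the control deletion succeeds but neither medium yields the target deletion, essentiality becomes more plausible, and you should supply a regulated copy before removing the native one. If the deletion host grows normally with empty vector, abandon ordinary growth as the readout and rank the variants by a property that clearly separates your two controls.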